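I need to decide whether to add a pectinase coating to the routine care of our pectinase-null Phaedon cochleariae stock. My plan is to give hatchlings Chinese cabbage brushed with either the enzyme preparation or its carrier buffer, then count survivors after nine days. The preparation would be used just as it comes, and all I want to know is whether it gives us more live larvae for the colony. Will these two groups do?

I should randomize cages between the complete preparation and its buffer, and run them side by side, since that comparison matches the decision I have to make.

I do recall that these mutants survive somewhat better even on boiled pectinase or serum albumin. If I meant to say how much of the rescue comes from cutting pectin, buffer alone would be the wrong baseline. I would need both of those proteins as controls, plus enough larvae to separate the smaller gaps.

But my question is only whether the whole supplement helps. A larva saved by the mere presence of protein is as useful in my count as one saved by catalysis. Subtracting a boiled-enzyme group would actually remove part of the benefit I want to measure.

So two groups will do. I'll spread each clutch across both, use several cages per treatment, and keep the leaves and wetting agent alike. If the preparation beats buffer by enough to repay the daily brushing, it goes into our rearing routine.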